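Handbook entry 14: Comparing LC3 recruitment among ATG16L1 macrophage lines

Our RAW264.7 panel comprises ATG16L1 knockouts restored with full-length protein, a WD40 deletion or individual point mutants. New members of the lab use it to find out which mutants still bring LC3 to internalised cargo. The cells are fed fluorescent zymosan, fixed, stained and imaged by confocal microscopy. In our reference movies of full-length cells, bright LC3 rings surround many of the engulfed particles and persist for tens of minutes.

Some cargo needs a trap before its overlap with LC3 can be counted. Internalised IL-10RB is an example: its encounters are probably so brief that bafilomycin A1 pretreatment is needed to expose genotype differences. Here the rings last for tens of minutes, so ordinary fixation will catch them. This is also LC3-associated phagocytosis, which requires the V-ATPase, and bafilomycin would suppress the signal. Use the standard drug-free procedure.

1. Plate the full-length and deletion lines alongside the mutants at equal density. These controls define the range of the assay on that day.
2. Add the same amount of zymosan to each well, spin it briefly onto the cells and transfer the plate to 37°C. This helps uptake begin at the same time in every line.
3. Fix all lines when rings are most frequent in the reference movies, usually within the first hour. A common endpoint keeps phagosome ages comparable.
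4. Use 100% methanol at −20°C for five minutes, then stain for LC3. This fixation suits LC3 antibody staining.
5. Acquire z-stacks with identical settings and coded sample names. Stacks help distinguish engulfed particles from those resting on the surface, and coding limits scoring bias.
6. For each cell, divide the number of LC3-ringed phagosomes by the total number of phagosomes. Count only rings, because a nearby dot may be an ordinary autophagosome.
7. Record phagosomes per cell separately, so that poor uptake is not mistaken for poor recruitment.
8. Express each mutant as (mutant − deletion)/(full-length − deletion), and repeat on separate days. A value near one indicates normal recruitment, and a value near zero indicates a loss comparable to the deletion. If the controls are not clearly apart, troubleshoot the run before ranking anything.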